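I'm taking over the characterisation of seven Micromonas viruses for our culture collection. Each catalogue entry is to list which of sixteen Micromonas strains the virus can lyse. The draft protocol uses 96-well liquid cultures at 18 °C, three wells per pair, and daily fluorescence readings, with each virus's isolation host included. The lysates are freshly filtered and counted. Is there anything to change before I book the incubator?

The catalogue will make a general statement about each pair, while I will have looked in only one way. If the way of looking affects the answer, repetition will just give me the same omissions three times. Users might then pass over a virus that does attack their strain, because my wells stayed green.

There is reason to suspect this. In the related alga Ostreococcus, some strains show no lysis in liquid but are cleared by the same virus in soft agarose, and a rare pair does the opposite. As the cause is unknown, I can't assume that Micromonas behaves alike. Nor will my isolation hosts tell me, since formats can agree on a very susceptible strain and differ on the rest.

I'll first see which strains form lawns in 0.15% agarose. All that do will be tested both ways, from shared starters and lysates, under the same light and temperature. I'll begin with duplicate 3 µl spots read at seven days, and follow the wells for about fifteen. If format matters here, some pairs should disagree again when repeated with diluted lysates. For strains that won't grow in agarose, I'll vary the dose in wells and mark the entry "liquid only". Every other entry will show both results.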